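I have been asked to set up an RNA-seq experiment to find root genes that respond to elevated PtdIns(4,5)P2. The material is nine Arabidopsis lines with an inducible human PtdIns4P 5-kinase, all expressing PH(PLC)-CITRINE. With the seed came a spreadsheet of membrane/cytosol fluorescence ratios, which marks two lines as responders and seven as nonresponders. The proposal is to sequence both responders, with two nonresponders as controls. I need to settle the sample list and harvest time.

These ratios arise when a fluorescent lipid-binding domain partitions between the cytosol and the membrane, so they reflect only the lipid it manages to bind. In Arabidopsis roots, PH(PLC) can remain cytosolic even when the kinase raises PtdIns(4,5)P2 enormously. Competition from endogenous proteins or rapid turnover might explain this, but the cause is unsettled. My proposed controls could therefore be strong accumulators, and comparing against them would cancel the very expression changes I want. I have to reclassify all nine by their lipids first.

1. I will grow every line and the parent for about six days, with at least three replicates of three seedlings for both induced and mock treatments.
2. Each sample gets 10 µCi of ³²P-orthophosphate for about 20 hours, followed by lipid extraction, thin-layer chromatography and phosphorimaging. If we cannot use isotopes, I will arrange a collaboration or phosphoinositide mass spectrometry.
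3. I will divide the PtdInsP2 and PtdInsP signals by total labeled phospholipid, then calculate induced/mock for each fraction and for PtdInsP2/PtdInsP.
4. A line qualifies if its mock levels resemble the parent's and both PtdInsP2 and the ratio reproducibly rise more than in the parent. I will start at twofold, an unvalidated threshold that I must judge against replicate scatter.
5. Across inducer doses and times, I will check that product climbs as substrate falls. I will harvest at the earliest adequate time, since root defects can appear within 12 hours.
6. For support, I will introduce PH(FAPP1) in a distinguishable color and look for a lower membrane/cytosol ratio as PtdIns4P is consumed. It is not calibrated for ranking lines.

The sequencing list will then be the verified accumulators and the parent, each induced and mock-treated. My report must note that standard chromatography does not resolve isomers and that whole seedlings dilute root-specific changes. Because PtdInsP also drops, I cannot assign the responding genes to PtdIns(4,5)P2 alone.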